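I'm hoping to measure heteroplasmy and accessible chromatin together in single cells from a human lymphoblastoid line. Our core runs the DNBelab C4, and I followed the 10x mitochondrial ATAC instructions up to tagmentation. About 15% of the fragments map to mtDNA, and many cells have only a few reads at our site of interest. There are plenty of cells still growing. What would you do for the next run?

I would replace the formaldehyde in those instructions with methanol before trying other concentrations or deeper sequencing. A share like yours is typical of formaldehyde on C4, possibly because crosslinks stall the polymerase once cells are encapsulated. Methanol avoids crosslinking and can bring the share to well over half, with better transcription start site enrichment.

Fix washed cells in 1 mL of ice-cold absolute methanol, keeping them on ice for 10 minutes. Centrifuge at 300 × g and rinse in 1 mL of cold PBS. Next, incubate on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂ and 1% BSA, with 0.1% NP-40 as the only detergent. Wash three times at 400 × g in 1 mL of detergent-free buffer at pH 7.4. Every spin takes 5 minutes at 4°C. Count with DAPI in PBS containing 1% BSA, then tagment.

This has not been widely tested, so start small, checking leakage with a human–mouse mixture and peak quality against standard nuclei.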